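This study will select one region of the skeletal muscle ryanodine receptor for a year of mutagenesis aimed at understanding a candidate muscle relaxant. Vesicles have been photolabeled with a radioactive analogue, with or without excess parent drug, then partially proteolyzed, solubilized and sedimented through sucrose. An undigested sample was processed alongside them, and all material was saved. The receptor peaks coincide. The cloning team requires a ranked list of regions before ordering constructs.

Ranking will use label recovered throughout each gradient. Coincident peaks cannot exclude the release of a heavily labeled domain, and a peak-only ranking could commit the year to a minor contact. Such release is sparsely documented and will be tested here.

All fractions and pellets will be electrophoresed and measured for protein and radioactivity. Every competable band will be identified by mass spectrometry, including those in upper fractions rich in calcium pump. Only verified receptor fragments will be scored.

A fragment's score will be its signal without competitor minus its signal with competitor, divided by the proportion loaded and summed over fractions. Precursors and products will be grouped into regions, with unlabeled overlapping fragments used to narrow the approximate boundaries.

Two checks will precede ordering. The summed scores will be compared with label in undigested receptor, and purified receptor will be labeled, digested and run without fractionation. Missing label or unexplained bands will prompt investigation, including whether purification altered the pattern.

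Because scores also reflect crosslinking efficiency, and distant regions may share a pocket, other labeled regions will remain reserve candidates.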